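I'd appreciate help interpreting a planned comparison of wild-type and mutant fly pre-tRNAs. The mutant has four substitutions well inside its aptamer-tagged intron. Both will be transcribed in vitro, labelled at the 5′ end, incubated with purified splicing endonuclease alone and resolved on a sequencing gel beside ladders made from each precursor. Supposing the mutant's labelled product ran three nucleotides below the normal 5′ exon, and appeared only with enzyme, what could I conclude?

You would be inferring a cut position from a band position, which fails if something besides length changes migration. That happens with tRNA intron circles, where a few substitutions can slow the band despite an unchanged junction. Persistent folding or modification is probably the reason, and only junction sequences justify proposing a moved cut there.

Those explanations require a product that differs in some way other than length. Your reaction has no ligase to close a ring and no modifying enzymes. The labelled fragment is linear exon RNA and contains none of the substitutions.

You could therefore conclude that the mutant is cut about three nucleotides upstream of the normal 5′ site in this assay. Assign the position from its ladder in the ordinary way.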